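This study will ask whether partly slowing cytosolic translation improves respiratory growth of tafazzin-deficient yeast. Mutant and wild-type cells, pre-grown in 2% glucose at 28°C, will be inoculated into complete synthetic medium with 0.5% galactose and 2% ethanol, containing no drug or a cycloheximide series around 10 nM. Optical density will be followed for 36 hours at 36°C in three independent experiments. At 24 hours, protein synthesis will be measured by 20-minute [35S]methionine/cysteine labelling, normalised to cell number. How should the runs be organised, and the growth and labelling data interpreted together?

Start with where the drug goes. Cycloheximide binds cytosolic ribosomes and spares mitochondrial ones. Another target would have to respond at about 10 nM, or 3 ng/mL, thousands of times below the usual blocking dose, and happen to benefit this mutant. That is unlikely, and changes downstream of slower translation are part of your hypothesis. Binding is reversible, however, so washing cells into drug-free labelling medium would understate inhibition.

The label must compete with unlabelled methionine and cysteine, enter the cell and reach protein. Some stays in free pools or glutathione, so count washed, acid-precipitated material or gel lanes. Mitochondrial products contribute too little to matter much. More importantly, incorporation per cell reflects growth state as well as drug action. At 24 hours, a rescued mutant could label as strongly as a stalled, untreated one, while wild type may be nearing saturation. A short drug exposure of matched, growing cells would resolve that ambiguity.

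The carbon also has two routes. Galactose supports some early growth by fermentation, so the informative part of the curve is the later growth on ethanol. A galactose-only culture will show roughly where that begins.

The design should answer your question. In each experiment, run both strains at every dose together, from fresh precultures washed free of glucose, at equal starting density with good aeration and limited evaporation. Label samples from those same cultures at 36°C, keeping the drug present and unlabelled methionine equally low throughout. Express incorporation per counted cell relative to each strain's untreated control, and plot late growth rate and yield against it. Better mutant growth at doses that partly reduce labelling, with unchanged or slower wild-type growth and inhibition at higher doses, supports rescue by slower cytosolic translation. If growth improves without lower labelling at 24 hours, check the short exposure before rejecting that reading.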